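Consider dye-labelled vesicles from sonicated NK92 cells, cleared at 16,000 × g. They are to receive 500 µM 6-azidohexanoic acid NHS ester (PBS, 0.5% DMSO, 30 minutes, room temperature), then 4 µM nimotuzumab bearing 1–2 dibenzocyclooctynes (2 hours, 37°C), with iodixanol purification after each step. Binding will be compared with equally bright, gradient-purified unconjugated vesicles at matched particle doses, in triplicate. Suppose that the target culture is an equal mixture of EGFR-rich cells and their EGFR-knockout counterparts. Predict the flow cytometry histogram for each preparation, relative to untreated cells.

Each cell's fluorescence will reflect the vesicles it binds or takes up. NK92 membranes carry their own adhesion proteins, so both preparations should associate with both cell types to some extent, while nimotuzumab adds a route available to only half the culture.

One concern is that conjugation could damage the vesicles and change their stickiness. However, 0.5% DMSO, brief NHS labelling in PBS and copper-free coupling are mild, and you are comparing gradient-purified particles at matched brightness and dose. Damage would have to overwhelm antibody binding to erase the pattern, which is unlikely. Any nonspecific change would also show up in the knockout cells.

Nimotuzumab's modest affinity is another consideration, but abundant EGFR supports bivalent binding, and several antibodies per vesicle add avidity. The final gradient should remove most free antibody that could compete.

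I would expect untreated cells to give one low autofluorescence peak. Unconjugated vesicles should give a single peak shifted to the right, because both cell types bind them similarly. Conjugated vesicles should give two peaks of roughly equal area, with the knockout cells near the unconjugated position, still above untreated cells, and the EGFR-rich cells distinctly brighter. The separation depends on dose and background uptake, so a small gain could appear as a shoulder. Report the two populations separately, since an overall median would obscure the targeting.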